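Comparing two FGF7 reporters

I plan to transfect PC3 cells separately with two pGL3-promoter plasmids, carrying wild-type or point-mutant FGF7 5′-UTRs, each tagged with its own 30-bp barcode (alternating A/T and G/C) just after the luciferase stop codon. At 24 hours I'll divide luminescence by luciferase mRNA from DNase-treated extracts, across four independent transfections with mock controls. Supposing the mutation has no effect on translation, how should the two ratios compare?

I'll follow one of these messages through a PC3 cell. The cell takes up plasmid, is stressed for some hours by transfection, and starts transcribing. Ribosomes scan the FGF7 leader, make luciferase and terminate just before the barcode. At 24 hours the cell is still expressing, and because luciferase turns over within hours, the light reflects fairly recent translation. Both constructs go through the same stress and the same harvest, so those effects should cancel.

What the message does meet differently is its barcode, which is completely confounded with the mutation. Could that matter? The barcode lies outside the coding sequence, so the enzyme is identical. A change in mRNA stability would largely divide out. To shift my ratio appreciably, the barcode would have to alter translation per message, perhaps by recruiting an abundant microRNA or a repressor protein. Alternating A/T with G/C fixes both tags at 50% GC and excludes AU-rich elements, poly(A) signals and homopolymer runs. A chance seed match or hairpin remains possible, but a strong one is unlikely in 30 bases, and a single site usually has a modest effect, much of it through decay. I would expect any residual difference to be smaller than the transfection scatter.

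At lysis, the message is mixed with plasmid that my primers could also amplify. Mock cells cannot reveal that, but the DNase addresses it, and a no-reverse-transcriptase reaction about five or more cycles later than the sample would confirm that it contributes only a few percent at most.

I therefore expect the two ratios to be essentially equal, with mutant over wild type near 1, within scatter of roughly 10–20%, even if raw luminescence differs. Only if a reproducible difference appeared would I swap the barcodes before crediting the mutation.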